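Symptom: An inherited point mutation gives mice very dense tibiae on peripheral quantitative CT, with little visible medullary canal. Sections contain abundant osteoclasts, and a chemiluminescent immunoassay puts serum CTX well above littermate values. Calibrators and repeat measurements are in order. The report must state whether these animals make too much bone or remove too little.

Action: Measure resorption directly for each line. On any analyzer, CTX can read two to three times normal while osteoclasts barely work, probably because they are so numerous. Dividing by TRAcP 5b is unsafe, since the same defect may reduce TRAP secretion.

With the canal filled, grow osteoclasts from mutant and littermate spleens on bone slices, using M-CSF and RANKL. Divide each mouse's resorbed area by its osteoclast count. If osteoclasts form but the mutant/wild-type confidence interval falls below a margin preset from wild-type variability, report defective resorption regardless of CTX.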